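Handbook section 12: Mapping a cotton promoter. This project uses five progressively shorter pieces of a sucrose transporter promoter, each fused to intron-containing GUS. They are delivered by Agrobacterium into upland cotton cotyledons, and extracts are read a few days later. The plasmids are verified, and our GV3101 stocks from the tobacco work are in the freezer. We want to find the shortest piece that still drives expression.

1. Move every construct into LBA4404. Expect roughly ten times the activity of GV3101 and four times that of EHA105, so faint fragments are less likely to look dead.
2. Add 0.01% Tween 20. Reserve Silwet L-77 for inadequate signal, because it raises wound-responsive transcription, as LBA4404 itself does.
3. If stress would confound your question, use EHA105 with Tween throughout, trading some signal for less disturbance.
4. Pilot your longest and weakest constructs against a promoterless control, because these ratios rest on little evidence and the additives were tuned for EHA105.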